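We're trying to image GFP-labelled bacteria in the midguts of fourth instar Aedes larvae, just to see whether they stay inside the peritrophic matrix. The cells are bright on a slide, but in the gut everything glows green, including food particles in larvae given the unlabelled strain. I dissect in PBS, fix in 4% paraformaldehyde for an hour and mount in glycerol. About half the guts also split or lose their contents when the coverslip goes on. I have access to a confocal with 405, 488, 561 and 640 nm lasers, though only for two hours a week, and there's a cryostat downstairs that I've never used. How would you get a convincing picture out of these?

The glow is probably food autofluorescence, so move larvae to particle-free water with labelled bacteria for two to four hours before dissecting. Fix for 20 to 30 minutes, leaving the gut ends attached, and mount with a spacer about 0.3 mm thick to stop the crushing.

Stain with DAPI and far-red wheat germ agglutinin (about 10 µg/ml) to outline the matrix. Take sequential z-stacks, including a 561 nm channel, because food usually glows in both green and red while GFP rods are only green. Use identical settings for the unlabelled control, and screen slides beforehand to save confocal time.

If background or depth still defeats you, get help cutting 10 to 15 µm cryosections of fixed, sucrose-protected abdomens, and stain with anti-GFP and a far-red secondary, switching the lectin to red.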